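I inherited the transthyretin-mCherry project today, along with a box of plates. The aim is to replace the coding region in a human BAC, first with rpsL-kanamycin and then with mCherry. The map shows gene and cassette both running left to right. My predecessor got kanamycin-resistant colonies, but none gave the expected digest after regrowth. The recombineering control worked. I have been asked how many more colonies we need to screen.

Plates like these arise because selection demands only kanamycin resistance, while a usable clone must also maintain the whole BAC. Cassette orientation can decide that, even for a temporary insert with its own promoter. At transthyretin, the gene's direction fails and the opposite works, for unknown reasons. More screening could therefore yield nothing.

I will keep the homology arms and swap the primers' cassette-binding segments, then check both junctions and confirm the digest and streptomycin sensitivity after retransformation. The mCherry still follows the gene. With evidence from just one locus, I would try both orientations elsewhere.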